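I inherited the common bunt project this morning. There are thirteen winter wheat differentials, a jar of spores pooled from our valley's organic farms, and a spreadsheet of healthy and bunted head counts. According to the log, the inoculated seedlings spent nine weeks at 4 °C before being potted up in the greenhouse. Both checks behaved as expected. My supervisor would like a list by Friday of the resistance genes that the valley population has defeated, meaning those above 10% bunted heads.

Sorting the spreadsheet would take a minute, but that threshold belongs to field plots. After steady cold and indoor growth, lines that hold up outside can cross it, and my list could be several times too long. The checks don't reassure me, because very susceptible and very resistant wheat can look much the same in either place. Nor can I subtract a fixed amount when each gene responds differently.

So Friday's list will label the indoor failures as unconfirmed, and I will request land. I need to dust all thirteen lines and both checks with 0.75 g of spores per 100 g of seed, then sow in autumn once the soil is at 5–10 °C. Two randomized blocks of roughly 140 plants per plot, repeated for two seasons, should do. I'll want the susceptible check to reach 50% before trusting a pass.

Only genes repeatedly above 10% outside will count as defeated. The evidence on which genes shift indoors is thin, so I'll use the same jar and see which of our verdicts change.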